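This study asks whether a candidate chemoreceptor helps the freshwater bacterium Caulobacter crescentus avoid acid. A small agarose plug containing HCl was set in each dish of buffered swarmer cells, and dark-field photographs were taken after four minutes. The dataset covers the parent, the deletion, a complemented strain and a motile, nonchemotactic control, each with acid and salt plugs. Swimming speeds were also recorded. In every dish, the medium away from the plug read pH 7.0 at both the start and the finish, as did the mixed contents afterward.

The primary outcome will be the width of the cleared zone between the plug and the surrounding band at four minutes.

We considered whether an endpoint is suitable. It can misidentify a receptor when the added acid lowers pH throughout the vessel, since failure to band may then reflect prolonged acid exposure. That circumstance calls for recording the first seconds of escape from a minute, sustained source. Our dishes remained at pH 7.0 away from the plug and after mixing, so background acidification is excluded and the photographs will be analyzed in the standard way.

An analyst unaware of strain identity will measure each zone and subtract the width for the matching salt plug. Independent cultures will be the replicates. We will estimate the difference between deletion and parent with a 95% confidence interval, then assess rescue and check swimming speeds.

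A reduced zone with normal motility and successful rescue will be reported as a contribution to acid avoidance. An unchanged zone will leave redundancy possible. Neither outcome will establish whether the protein senses protons directly.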